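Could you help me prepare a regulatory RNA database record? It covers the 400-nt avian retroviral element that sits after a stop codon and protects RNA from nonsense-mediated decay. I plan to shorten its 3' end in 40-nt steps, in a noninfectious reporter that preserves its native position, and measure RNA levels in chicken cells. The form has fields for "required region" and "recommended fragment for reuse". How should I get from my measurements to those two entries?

Base the first entry on the shortest construct that works. In this element, taking off about 40, 80 or 120 nt lowers RNA levels, but taking off 133–153 nt, which removes a whole flanking hairpin, leaves them near normal. If you ended your series after three failures, the database would list about 120 dispensable nucleotides as required.

Add two or three deeper cuts, including one that clears the hairpin and the 153-nt cut that marks the boundary. Measure them in replicate with intact and no-element controls.

Next, map the 5' end and join both trims in one construct. Compare that construct with itself under wild-type and dominant-negative Upf1. A protected RNA stays near normal in both, whereas the no-element RNA rises once decay is inhibited.

Your two fields need different answers, because the 155-nt core fails just after a premature stop codon further upstream, where the complete element still protects. Enter the confirmed core under "required region", specifying the native site, and enter all 400 nt as the fragment for reuse.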